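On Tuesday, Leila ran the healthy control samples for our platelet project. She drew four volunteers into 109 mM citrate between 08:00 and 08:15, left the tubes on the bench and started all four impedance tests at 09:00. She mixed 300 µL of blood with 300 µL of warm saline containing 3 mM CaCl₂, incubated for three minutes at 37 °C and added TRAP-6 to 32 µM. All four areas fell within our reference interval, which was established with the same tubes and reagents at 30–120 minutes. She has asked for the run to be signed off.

**Review:** The run can be accepted as it stands.

With citrated blood and a calcium diluent, the thing to check is how old the samples were. When testing begins only about five minutes after venepuncture, the TRAP response in calcium is reduced by something approaching a third. Plain saline shows no such lag and seems to give the higher reading. Had Leila gone straight from the chair to the instrument, both her diluent and her comparison with our reference interval would have needed another look.

Her recorded times show that the blood had stood for 45–60 minutes. That is comfortably within the 30–120 minutes in which 154 mM NaCl with 3 mM CaCl₂ is the preferred diluent for citrate tubes. The early depression does not apply, and the conditions match those behind the reference interval.

She should report the four values as normal, without adjustment or repeat testing, and enter the delay beside each one. She should also keep the same diluent for the next batch, since switching to plain saline would probably lower the readings and would require its own reference interval.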